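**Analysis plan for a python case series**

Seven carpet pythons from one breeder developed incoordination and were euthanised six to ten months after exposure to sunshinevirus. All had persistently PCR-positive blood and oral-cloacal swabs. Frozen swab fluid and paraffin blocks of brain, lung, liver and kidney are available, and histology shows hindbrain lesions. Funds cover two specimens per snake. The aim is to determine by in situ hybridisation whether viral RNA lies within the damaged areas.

The usual approach is to sample where the lesions are, and its flaw appears when the goal is culture. After months of infection, damaged python brain tends to yield no virus. Scarce cultures are then better spent on a filtered swab, chosen from a series for its high qPCR load, and on pooled liver and kidney.

Here, however, the assay locates RNA in fixed sections. Nothing has to grow, and a swab could not show what lies inside a lesion. We will therefore sample the lesions as usual.

For each snake, we will select the two hindbrain specimens with the clearest damage and cut adjacent sections for routine staining and hybridisation. Each run will include known positive material, uninfected python brain, a negative control probe and a host RNA probe to check preservation.

A reader will score signal inside and outside the lesions, and we will report results by animal. Signal will be interpreted as viral RNA at that site, without any claim about infectivity.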